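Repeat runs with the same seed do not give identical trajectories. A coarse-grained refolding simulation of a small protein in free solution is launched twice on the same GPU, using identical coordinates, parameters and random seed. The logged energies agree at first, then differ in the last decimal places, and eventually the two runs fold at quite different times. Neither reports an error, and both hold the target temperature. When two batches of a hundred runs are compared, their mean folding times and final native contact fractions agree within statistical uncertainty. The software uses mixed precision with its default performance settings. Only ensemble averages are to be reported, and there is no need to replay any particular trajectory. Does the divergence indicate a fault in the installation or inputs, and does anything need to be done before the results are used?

No, this is normal behavior, and you can use the results as they are.

With default performance settings, a GPU may add up force contributions in a different order on each run. Floating-point addition depends slightly on order, so the last digits differ, and chaotic dynamics amplifies that difference until the trajectories fold at unrelated times. The seed fixes the random numbers but not the order of the arithmetic. Initial agreement followed by gradual divergence is just what this produces, and your two batches agree on the quantities you intend to report.

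For the write-up:

1. Record the software version, GPU, precision mode, integrator settings and seeds, and note that results are reproducible statistically rather than bit for bit.
2. Report averages with uncertainties calculated across trajectories. If the batches used distinct seeds, pool all two hundred runs for tighter estimates.

There is no need to reinstall or switch to deterministic settings, which can cost speed and mainly help with debugging or exact replay. Double precision alone would generally just delay the divergence.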